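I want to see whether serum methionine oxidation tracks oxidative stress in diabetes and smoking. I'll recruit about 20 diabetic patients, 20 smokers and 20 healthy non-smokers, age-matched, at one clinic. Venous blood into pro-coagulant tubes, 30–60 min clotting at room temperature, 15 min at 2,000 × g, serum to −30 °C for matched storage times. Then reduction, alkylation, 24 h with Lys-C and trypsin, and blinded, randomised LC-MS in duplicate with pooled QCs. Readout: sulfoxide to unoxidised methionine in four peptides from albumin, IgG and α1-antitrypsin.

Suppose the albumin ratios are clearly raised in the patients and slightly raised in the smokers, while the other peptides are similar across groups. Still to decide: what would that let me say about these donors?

The obvious reading is that circulating albumin is more oxidised in the diabetic patients, and modestly so in the smokers, with no detectable change at the IgG and α1-antitrypsin sites.

Could the difference have arisen while the blood clotted? Leukocytes and platelets can release oxidants, but they would have to produce enough in under an hour to oxidise an appreciable share of roughly 0.6 mM albumin, and do so mainly in the patients' tubes. That is unlikely. Methionine reacts slowly with low levels of peroxide, red cells remove peroxide efficiently, and ordinary clotting does not provoke a large neutrophil burst. Such a burst should also affect α1-antitrypsin, which is sensitive to neutrophil oxidants. All groups have the same clotting window at one clinic, whereas albumin has spent weeks in each donor's circulation. Storage and digestion are matched too, so any background they add should be shared.

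I could therefore say that diabetes is associated with greater methionine oxidation at these albumin sites, consistent with higher oxidative stress, and that smoking shows a smaller shift, provided its confidence interval excludes zero. I would report each peptide's difference from controls. The unchanged peptides limit the claim to albumin, and may reflect differences in site exposure or protein turnover. The reading that holds is a real group difference in the albumin these donors were carrying when their blood was drawn.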